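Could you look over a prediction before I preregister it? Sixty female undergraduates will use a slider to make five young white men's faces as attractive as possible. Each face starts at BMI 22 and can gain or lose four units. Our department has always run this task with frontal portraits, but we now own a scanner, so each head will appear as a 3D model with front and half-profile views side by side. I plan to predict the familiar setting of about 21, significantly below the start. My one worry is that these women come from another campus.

The scanner is likely to matter much more than the campus. Comparable rater groups tend to agree within a couple of tenths of a BMI unit, whereas men's faces in two-view 3D are set roughly one and a half units heavier than frontal photographs.

Base your prediction on two-view 3D data if you can get any, even from other raters. Otherwise, add about 1.4 to the photographic optimum. That puts you a little above 22, so drop the prediction of slimming.

The correction rests on limited evidence and its cause is unknown, so measure it yourself. Have every woman adjust portraits and scans of the same men in randomized blocks. Subtract her portrait mean from her 3D mean and average those differences. Test each format against 22 separately, because a combined mean could show slimming that comes only from the portraits.

Finally, your expected answer now lies near the slider's midpoint, where indifferent responses would also average. Check that individual trials cluster, or shift the range and see whether the chosen BMI holds.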